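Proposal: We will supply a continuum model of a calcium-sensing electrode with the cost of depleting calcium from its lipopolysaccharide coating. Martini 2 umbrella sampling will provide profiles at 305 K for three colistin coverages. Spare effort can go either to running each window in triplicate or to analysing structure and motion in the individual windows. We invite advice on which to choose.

Review: These parameters assume that the coating stays in one physical state as it is driven from equilibrium. If it solidifies along the way, the profile absorbs that change, and repeats can agree because each solidifies alike.

In this force field, calcium loss can freeze the headgroup sugars, ions and water, and colistin makes a smaller loss sufficient. Your continuum model might therefore inherit a coverage dependence of the wrong sign, with reassuringly small error bars.

Take the second option. Map the time-averaged lateral density of calcium, core sugars and headgroup water separately in every window, using equal durations. Mobile beads blur, while frozen ones leave spots. Plot phosphate fluctuation against calcium density at each coverage, and look for a fall from the unbiased, peptide-free value. As a precaution, export parameters only from the range where all three coatings remain mobile.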